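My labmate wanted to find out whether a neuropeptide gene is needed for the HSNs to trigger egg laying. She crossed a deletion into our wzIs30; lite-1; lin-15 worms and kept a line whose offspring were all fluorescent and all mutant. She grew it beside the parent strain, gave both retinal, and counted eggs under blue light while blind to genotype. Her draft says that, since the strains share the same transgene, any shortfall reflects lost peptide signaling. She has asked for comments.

The blinding is good, but the sentence about the shared transgene does not follow. A line that yields only fluorescent offspring is homozygous, and at that dose wzIs30 leaves some worms with misdeveloped HSNs. Equal dose does not guarantee equal harm. If the deletion sensitizes these cells, she could be counting the consequences of faulty wiring. The support for such sensitization is observational and slight, but her design cannot exclude it.

I would ask for two additions. First, she should repeat the assay in animals with one copy, which generally have intact HSNs and lay readily under light. Males from her new line should be mated to deletion hermaphrodites that are lite-1; lin-15 and carry no transgene. Parent-strain males should be mated to plain lite-1; lin-15 hermaphrodites. From new matings each time, she can take YFP-positive late L4 daughters and test them after 24 hours on retinal, including a group without it.

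Second, she should photograph the HSN somata, processes and vulval synapses of every genotype tested. Fewer eggs from normal-looking neurons would support her claim. If the mutant neurons are still malformed, the draft must allow for a developmental explanation.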